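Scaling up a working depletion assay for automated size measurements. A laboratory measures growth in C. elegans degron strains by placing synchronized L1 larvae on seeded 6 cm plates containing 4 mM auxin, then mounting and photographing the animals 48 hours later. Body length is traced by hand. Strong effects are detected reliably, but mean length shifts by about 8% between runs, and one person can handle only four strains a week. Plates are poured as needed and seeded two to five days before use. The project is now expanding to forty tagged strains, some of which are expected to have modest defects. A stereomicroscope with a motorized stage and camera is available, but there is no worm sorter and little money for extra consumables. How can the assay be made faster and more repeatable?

I would replace mounting and tracing with stage scanning and automatic measurement, and standardize the plates at the same time. Variable lawn and plate age is the likeliest source of your 8% drift, followed by temperature and timing.

- Pour one batch of auxin and vehicle plates per replicate, matching any ethanol to the dose, and store them dark at 4°C for up to a month. Seed with a fixed amount of concentrated OP50 exactly two days before use, since 4 mM IAA or NAA from ethanol stocks can inhibit lawn growth. The potassium salt K-NAA, dissolved in water, may give better lawns.
- Compare IAA and K-NAA at 1 and 4 mM on a few strains, including a weak one, with vehicle and untagged controls. The two auxins can give different phenotypes and neither is consistently stronger, so screen with one and retest weak or negative strains on the other. If depletion and phenotype match between doses, use 1 mM and save auxin.
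- Hatch bleached eggs for a fixed period, such as 18 hours, and plate 50 to 80 L1s. Use one shelf at 20°C and stagger plating so each plate is imaged at 48 hours.
- Wash the worms off, rinse once, and immobilize them in about 5 mM levamisole for a fixed time, because it shortens them. Spot them onto unseeded agar, several samples per plate, and scan once the liquid has absorbed. Separating touching worms with an eyelash is quicker than fixing outlines later.
- Measure with WormSizer in Fiji or the CellProfiler WormToolbox, keeping illumination and magnification fixed. Validate against about 50 hand tracings, and check that size filters retain arrested larvae.

Start with ten to fourteen strains per run, each with and without auxin, plus the TIR1 parent and one known responder. Calculate each strain's auxin to vehicle length ratio and compare it with the parent's, which cancels much of the remaining drift. Collect three independent runs per strain, reshuffling the groups and treating runs as your replicates. For borderline effects, extra runs help more than extra worms.

If washing becomes the bottleneck, try imaging directly on thin lawns with short exposures, although tracks make segmentation harder. Liquid culture in 96-well plates is faster still, but changes growth enough to need revalidation.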